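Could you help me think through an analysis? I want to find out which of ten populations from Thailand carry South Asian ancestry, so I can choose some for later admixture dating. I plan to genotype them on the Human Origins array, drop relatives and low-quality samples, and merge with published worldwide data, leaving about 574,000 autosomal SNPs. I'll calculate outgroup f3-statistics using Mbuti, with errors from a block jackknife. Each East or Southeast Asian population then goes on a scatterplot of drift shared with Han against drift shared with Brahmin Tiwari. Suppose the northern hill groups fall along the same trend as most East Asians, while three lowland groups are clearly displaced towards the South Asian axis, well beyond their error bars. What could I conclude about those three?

Outgroup f3-statistics were developed for genome-wide SNP data from human populations, including data from this array. They rely on an outgroup with negligible differential gene flow from the tested groups, enough independent genomic blocks, and comparable genotyping. Mbuti and about 574,000 autosomal SNPs suit those requirements, provided the published samples were typed comparably. Drift private to a small hill population does not inflate its expected sharing with either reference, so isolation alone should not create the pattern.

The main question is whether the displacement reflects something peculiar to the references. Han-related gene flow varies across the region, but the East Asian trend already captures much of that variation. Brahmin Tiwari could mislead if they had substantial ancestry specifically related to these lowland groups, but their East Asian-related component is too small to make that likely. Their own drift since separation does not contribute to the statistic.

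A more relevant ambiguity is that Brahmin Tiwari carry both West Eurasian-related and deep indigenous South Asian ancestry. European admixture could therefore shift a population in a similar direction, as could, more weakly, ancestry from early Southeast Asian foragers. European ancestry would need to be appreciable in all three samples, which is much less plausible than South Asian input given the region's long contact with India. Forager ancestry should mainly reduce sharing with Han without adding the West Eurasian affinity, and would have to be concentrated in the lowland groups to explain the contrast.

The three groups can reasonably be concluded to have excess South Asian-related ancestry, most likely from admixture, and are sound choices for dating. The plot does not identify Brahmins as the source, give a proportion or date, or exclude small contributions in the hill groups. Source and proportion can be refined with f4-statistics and qpAdm alongside the dating.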